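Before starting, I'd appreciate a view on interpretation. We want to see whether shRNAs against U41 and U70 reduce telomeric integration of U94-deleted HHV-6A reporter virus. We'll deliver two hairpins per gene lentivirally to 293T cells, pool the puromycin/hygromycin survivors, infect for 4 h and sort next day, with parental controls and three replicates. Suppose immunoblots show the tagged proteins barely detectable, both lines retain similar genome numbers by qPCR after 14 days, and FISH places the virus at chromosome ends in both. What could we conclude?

Lentiviral hairpins lower a protein by targeting its mRNA, and the degree of silencing varies between cells with the insertion site and copy number. Double selection removes cells lacking the vectors, while two hairpins per gene make poor silencing less likely. Sorting then starts both lines with infected cells. Over 14 days of division, unintegrated genomes that do not replicate are largely diluted out, so qPCR measures retention and FISH shows where the retained virus sits.

With a pool, it is natural to ask whether weakly silenced cells could be doing all the integrating. The immunoblot limits that possibility because it averages over the population. As a rough illustration, if 5–10% of the protein remained and it was concentrated in cells that escaped silencing, only about that fraction would integrate normally. If the protein were required, retained genomes would fall roughly ten- to twentyfold. To match the parental line, those few cells would have to integrate far more efficiently or take over the culture, and nothing here suggests either. A larger, partly silenced fraction would explain your result only if a small trace of protein gave full activity. That is the usual boundary of a knockdown, and the reason to word the result in terms of depletion, but it does not make an escaping subpopulation a likely explanation.

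You could therefore conclude that strong depletion of U41 and U70 does not measurably reduce telomeric integration of HHV-6A in 293T cells, even without U94. Similar genome numbers indicate similar efficiency, within the spread of your three replicates, and the FISH signals support integration at chromosome ends as the means of persistence. The reasonable interpretation is that neither protein is a limiting factor or is needed at normal levels to substitute for U94, which points towards cellular recombination machinery or other viral factors doing the work.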